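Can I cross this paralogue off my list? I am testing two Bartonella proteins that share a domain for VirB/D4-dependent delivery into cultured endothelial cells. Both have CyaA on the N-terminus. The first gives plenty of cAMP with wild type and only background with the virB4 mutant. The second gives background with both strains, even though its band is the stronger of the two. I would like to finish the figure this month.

Most people would run more replicates and then drop the second protein. However, if the fusion itself cannot be exported, every repeat will fail for the same reason. A strong band only shows that the bacteria make it.

Your result is inconclusive until you move CyaA to the C-terminus. That sounds backwards, given where type IV signals usually sit, but certain substrates are delivered well only that way. The successful paralogue offers no guarantee, because relatives can have opposite preferences.

Keep your vector and promoter, remove the candidate's stop codon, and add CyaA in frame with a stop at its end. Verify expression and repeat the wild type versus virB4 comparison, including uninfected cells, CyaA alone and a validated substrate. Assess the new fusion by itself. A reproducible rise over background that drops in the mutant supports delivery. If it also stays flat with working controls, report that translocation was not detected in either orientation at your sampling times.

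There is too little evidence to give you odds. For future candidates, clone both versions together.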